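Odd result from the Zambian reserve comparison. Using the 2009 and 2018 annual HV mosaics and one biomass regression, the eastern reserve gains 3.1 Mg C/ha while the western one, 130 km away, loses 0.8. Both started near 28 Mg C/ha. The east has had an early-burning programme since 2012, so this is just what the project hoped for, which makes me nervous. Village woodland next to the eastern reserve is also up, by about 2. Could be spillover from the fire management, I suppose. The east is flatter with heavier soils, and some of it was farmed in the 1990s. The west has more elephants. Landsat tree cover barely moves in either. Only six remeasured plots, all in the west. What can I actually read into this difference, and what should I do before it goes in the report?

You can't yet read a fire effect into it. Reserves 130 km apart will lie in different radar strips, and the village gain suggests something affecting the whole eastern strip. In order of likelihood, I'd consider these causes:

- Moisture or mosaic processing differed between acquisitions, with moisture mattering especially on flat, heavy soils. Check the date layers against CHIRPS rainfall and ERA5-Land soil moisture, but dry dates won't rule out a stripe. Stripes can track moisture only weakly, probably partly because the provider has already adjusted the strips.
- The change from PALSAR to PALSAR-2 introduced an offset. Estimate it over stable woodland and open ground in each strip, and correct it.
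- Old fields are regrowing, which Landsat cover could miss. Map them from 1990s imagery and analyse them separately.

The quickest test is to overlay change on the date layers, then plot every year from 2007 to 2010 and 2015 onwards for both reserves and their surroundings. Steps at seams or jumps shared with village land indicate artefacts, while regrowth should accumulate steadily.

If stripes show, compute change for every pairing of 2007 to 2010 with 2017 to 2020, across at least three or four strips. Flag strip combinations that are local outliers, downweight those years there when averaging each period, and check that the seams fade. Individual dry-season scenes are another option.

Your best estimate of a management effect is the reserve minus comparable village land in the same strip, currently about 1 Mg C/ha and possibly noise. The western loss is too small to blame on elephants, and those six plots cannot validate the east. Unless the contrast survives these checks, report the difference as unresolved, and establish eastern plots now.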